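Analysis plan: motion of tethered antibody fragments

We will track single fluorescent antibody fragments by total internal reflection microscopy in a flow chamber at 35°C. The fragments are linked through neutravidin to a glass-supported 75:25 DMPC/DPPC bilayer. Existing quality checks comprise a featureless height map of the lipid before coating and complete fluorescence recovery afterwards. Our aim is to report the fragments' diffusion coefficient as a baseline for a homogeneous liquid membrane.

Tethered molecules can remain fully mobile while moving around unresolved gel domains, which neutravidin binding can apparently induce just above a bilayer's melting range. Neither existing check excludes them.

We will therefore compare atomic force images at 35°C before and an hour after coupling. We will also track fragments on fully fluid DMPC, matching support, anchors, loading and temperature. New domains with reproducibly slower diffusion will be reported as obstructed motion and will disqualify the baseline. Because evidence for gel is indirect, we will test whether heating reversibly clears them.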